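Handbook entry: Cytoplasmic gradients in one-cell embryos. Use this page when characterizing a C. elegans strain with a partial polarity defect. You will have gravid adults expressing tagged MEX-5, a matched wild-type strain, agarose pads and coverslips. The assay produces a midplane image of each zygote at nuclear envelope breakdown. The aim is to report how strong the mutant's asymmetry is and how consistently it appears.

A hasty result may blame the mutation alone for variability caused by early compression, which wild-type controls generally withstand.

1. Mount immediately after dissection, so older zygotes will have polarized in utero.
2. Stage every genotype at once, before fluorescence can bias you. Require maternal pronuclear migration or later at coverslip contact, because two pronuclei appear while polarity is still forming.
3. Replace younger or doubtful embryos, because waiting lets them polarize compressed.
4. For new alleles, compare means and scatter between early and late mounts, because the evidence covers just one par-1 mutant.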